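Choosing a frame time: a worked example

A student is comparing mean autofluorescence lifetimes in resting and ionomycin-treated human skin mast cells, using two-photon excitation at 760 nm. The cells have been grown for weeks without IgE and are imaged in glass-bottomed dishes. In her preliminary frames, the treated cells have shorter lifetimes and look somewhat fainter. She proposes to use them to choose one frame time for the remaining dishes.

Her proposal is sound. Culture brightness misleads when it is carried into living human dermis, where long-lifetime cells become the dimmer group by nearly threefold and are easily overlooked. Here, however, both the preliminary frames and the final measurements come from the same unsensitized cultures. Resting cells in such dishes are about 1.4 times brighter, so the treated cells do set the limit.

She should keep power constant, multiply her preliminary frame time by the ratio of required photons to the treated cells' binned counts, and image every dish that way.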